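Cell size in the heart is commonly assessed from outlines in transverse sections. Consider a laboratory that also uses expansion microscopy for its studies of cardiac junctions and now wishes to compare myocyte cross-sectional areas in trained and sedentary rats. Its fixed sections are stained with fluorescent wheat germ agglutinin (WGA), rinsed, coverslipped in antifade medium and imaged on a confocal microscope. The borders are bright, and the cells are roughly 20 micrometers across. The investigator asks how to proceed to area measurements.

Ordinary fluorescent WGA is appropriate here. Trouble arises when this lysine-poor lectin must survive amine-based anchoring, digestion and expansion. That situation calls for biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled dye, although results between laboratories are mixed and a local check is needed. These sections go straight under a coverslip, so nothing depends on attachment to a gel. The investigator should set exposure on the stained slides, confirm that borders are continuous, and trace transversely cut cells while blinded to group. Areas are then averaged per animal, with no retention correction.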